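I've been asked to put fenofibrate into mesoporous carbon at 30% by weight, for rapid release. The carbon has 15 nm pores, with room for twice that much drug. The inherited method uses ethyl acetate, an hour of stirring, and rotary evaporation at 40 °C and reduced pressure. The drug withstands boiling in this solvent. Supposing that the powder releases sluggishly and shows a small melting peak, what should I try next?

Overfilled pores would be everyone's first guess, but I have twice the space I need.

Having room doesn't guarantee that the drug gets there, however. I'm relying on a dissolved substance to move into a solid while I remove the liquid that carries it. Any such transfer can be cut short by crystallization, and a cooler liquid, which usually holds less, reaches that point with more of the transfer still to do.

In my flask, the cool liquid would be the ethyl acetate under vacuum, and the stranded material would be fenofibrate. If I responded by dropping to 15%, I might double the powder in every dose for no good reason. I can only suspect this for carbon, which might also slow release by binding the drug tightly, although binding wouldn't explain a melting peak.

In silica, fenofibrate releases markedly faster after evaporation at the atmospheric boiling point, probably because it stays dissolved for longer, and temperature can count for more than the solvent. I'll therefore hold the solvent and the 30% fixed. I'll leave the system vented, boil at 77 °C until the liquid is gone, and save the pump for a final 30 minutes below 10 mbar. If I'm right, calorimetry and diffraction should show fewer crystals than in a cool batch, and non-sink release should improve. Only after that will I consider less drug.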